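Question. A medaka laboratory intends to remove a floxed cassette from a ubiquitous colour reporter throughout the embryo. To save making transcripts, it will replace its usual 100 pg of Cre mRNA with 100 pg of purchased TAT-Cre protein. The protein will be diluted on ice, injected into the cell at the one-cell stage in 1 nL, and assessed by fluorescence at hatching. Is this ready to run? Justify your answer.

Model answer. The plan changes the form in which an activity is supplied, yet keeps the mass constant. Instructions for making an enzyme can be used many times over. Ready-made enzyme has no such multiplier, and whatever is lost stays lost. A mass that suffices as instructions may therefore be far too little as enzyme.

This is probably why 100 pg of TAT-Cre causes no visible recombination in zebrafish zygotes. The same failure should be suspected in medaka, where unswitched hatchlings might lead the laboratory to blame the supplier or abandon protein delivery.

The plan needs a dose pilot. In zebrafish, the working amount is about 1 ng, delivered as 1 nL of 1 µg/µL, which leaves roughly two thirds of carriers healthy and fully converted. At 0.5 ng most are mosaic, and heavy losses occur at 10 ng. These figures offer only a starting point for another species. Compare 0.5, 1, 2 and 5 ng alongside uninjected and mock-injected siblings, counting a fish as fully converted only if the new colour is even and the original is absent. Adopt the dose giving the most healthy, fully converted fish per carrier injected.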